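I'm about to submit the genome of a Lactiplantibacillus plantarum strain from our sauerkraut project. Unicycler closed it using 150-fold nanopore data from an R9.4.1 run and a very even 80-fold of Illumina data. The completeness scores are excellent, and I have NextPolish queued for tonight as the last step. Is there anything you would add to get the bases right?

Yes, run medaka once beforehand, with your basecaller's model, and then do four NextPolish rounds. Medaka will push your errors from tens into the thousands, but carry on, because most are homopolymer indels that NextPolish clears. Meanwhile, the long reads probably mend repeats that short reads cannot. You should finish with a handful of errors instead of dozens. Never submit medaka's output directly. The gain isn't confirmed for your species, so keep tonight's run as a comparison and inspect conflicting sites with both read sets.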